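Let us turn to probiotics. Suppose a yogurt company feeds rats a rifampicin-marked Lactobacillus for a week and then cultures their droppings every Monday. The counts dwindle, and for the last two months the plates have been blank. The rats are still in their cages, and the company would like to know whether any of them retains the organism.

Those plates tell you about shedding. A strain missing from feces for months can survive inside, sometimes at ten to a hundred times the fecal detection limit. That evidence comes from limited mouse work, so test it in your rats. Take a last pellet, then necropsy every animal. Separately weigh, homogenize, dilute and selectively plate contents from the proximal small intestine, ileum, cecum and colon. Divide colonies by the grams of contents actually plated. Confirmed colonies establish carriage, whatever the pellet showed. Blank plates mean undetected at those sites and limits.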